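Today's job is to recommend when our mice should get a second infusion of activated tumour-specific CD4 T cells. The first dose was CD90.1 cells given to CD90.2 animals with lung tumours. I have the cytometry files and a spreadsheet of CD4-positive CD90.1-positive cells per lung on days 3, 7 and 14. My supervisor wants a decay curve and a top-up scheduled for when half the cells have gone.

Before fitting anything, I need to recount. Donors in tumours can include many CD4-negative cells within a week, so this spreadsheet could show a decline while the better killers are still there. I might schedule the infusion too early.

I will regate live singlets on CD90.1 alone, then measure the CD4-negative fraction, f, in each unstimulated sample. The curve gets fitted to total donors, which equal the spreadsheet count divided by (1 − f). The effect is not established across models and may vary with time, so I cannot borrow one correction factor.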